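**Handout: choosing a blank**

"It glows more than buffer, so the tagged protein is there." This reading of an assay on protein-delivery particles can be wrong. Untagged particles also produce light, possibly by weakly activating the detection enzyme, and when cargo is scarce they may supply the whole signal. In general, a blank should retain everything except the feature being measured.

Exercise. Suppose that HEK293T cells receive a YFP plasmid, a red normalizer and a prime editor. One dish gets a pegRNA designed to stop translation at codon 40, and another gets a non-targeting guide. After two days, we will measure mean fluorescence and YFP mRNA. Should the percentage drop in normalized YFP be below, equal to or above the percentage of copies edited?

Solution. Like buffer, the non-targeting dish omits more than the feature of interest, so incidental effects join the measurement. The stop codon matches the tag, and the nickase engaged on the plasmid matches the particle. The drop will tend to be above the edited percentage, because a targeted nickase is known to be able to depress reporter protein without editing, even with mRNA unchanged.

Add a dish with the same pegRNA and H840A nickase lacking reverse transcriptase. Dividing the edited dish's signal by this one, and subtracting from one, estimates the loss associated with editing. That is an unvalidated approximation, so deep-sequence the target and report the proportion of correctly edited reads as the efficiency.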